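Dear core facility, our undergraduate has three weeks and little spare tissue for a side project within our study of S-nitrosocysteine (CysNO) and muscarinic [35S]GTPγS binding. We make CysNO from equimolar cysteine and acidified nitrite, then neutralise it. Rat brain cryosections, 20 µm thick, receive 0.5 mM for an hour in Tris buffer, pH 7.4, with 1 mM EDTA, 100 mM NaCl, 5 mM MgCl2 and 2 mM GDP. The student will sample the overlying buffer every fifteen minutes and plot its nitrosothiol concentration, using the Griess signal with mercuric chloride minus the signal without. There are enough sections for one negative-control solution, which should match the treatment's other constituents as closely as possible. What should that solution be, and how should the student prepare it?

The closest match on paper is cysteine and nitrite combined at neutral pH, omitting the acid step so that no CysNO forms. Its suitability depends on what happens in the assay. Griess reagent detects nitrite under strongly acidic conditions, and mercury adds the signal released from nitrosothiols. Acidifying a sample containing free cysteine and nitrite recreates the synthesis, with thiol competing against sulfanilamide for the nitrosating species. That control could therefore show mercury-dependent signal from CysNO made in the assay tube.

Buffer alone avoids this but omits the reaction products, while nitrite alone omits the amino acid. Fully decomposed CysNO matches much better, containing the same salts together with mainly cystine, nitrite and some nitrate. Its nitrite gives colour with and without mercury and so subtracts out, at some cost in precision. Cystine has no free thiol to nitrosate. Thiols leaking from the sections could contribute a little signal, but at that dilution it should be small, and it is background the control ought to capture.

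The remaining concern is incomplete decomposition. Trace metals catalyse CysNO breakdown, so ageing it in the EDTA buffer could leave active compound. Ageing a concentrated stock could also precipitate cystine, whereas the 0.25 mM expected at working strength should stay dissolved.

The control should therefore be spent CysNO, made by the same recipe as the treatment. The student should neutralise it, dilute it to slightly above working strength in EDTA-free Tris, and leave it under bright light at room temperature, with ample air, for a day or two. EDTA, salts and fresh GDP are then added, bringing it to pH 7.4 and the equivalent of 0.5 mM starting CysNO. Before any sections are used, a tissue-free aliquot should show no mercury-dependent signal alongside a clearly positive fresh sample, with longer ageing if any remains. Confidence in this choice is high, although the time needed is an estimate.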